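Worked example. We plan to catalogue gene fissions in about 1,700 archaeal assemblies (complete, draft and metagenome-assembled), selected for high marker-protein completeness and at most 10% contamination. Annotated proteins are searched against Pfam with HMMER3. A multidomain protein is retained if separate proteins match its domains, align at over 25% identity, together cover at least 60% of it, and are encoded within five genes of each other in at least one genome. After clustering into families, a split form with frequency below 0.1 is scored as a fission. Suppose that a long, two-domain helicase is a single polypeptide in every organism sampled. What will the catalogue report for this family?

Let's follow the helicase from the cell to our catalogue. In life, it is translated as one chain, minute after minute. But we never measure that chain. Its gene is extracted, sheared, sequenced and assembled, and software then predicts a protein. We need to ask whether it is still in one piece by then.

First, it might land across a contig break. Pieces on separate contigs should fail our five-gene rule, so this matters mainly when a scaffold gap leaves them adjacent.

Second, it might acquire a false insertion, deletion or stop codon. The gene caller then ends the protein early and often restarts downstream. If the break falls near the domain boundary, we get two neighbouring proteins, each matching one domain, nearly identical to the intact helicase and together covering most of it. They pass every criterion. The assembly passes too, because one broken helicase barely affects marker completeness or contamination.

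How often would that need to happen? Once is enough. A gene of roughly 3,000 bases across 1,700 assemblies gives us about five million bases at risk. At a rough average of one disruptive error per 100,000 to a million bases, we expect five to fifty broken copies, concentrated in the poorer assemblies. If perhaps a fifth leave both domains recognisable, we have one to ten qualifying splits. Our frequency rule then works against us, since anything from one to about 170 splits counts as a fission, and rare errors fall squarely in that range.

So the catalogue will most likely report a rare fission in this family, although no organism has one. Before accepting such calls, we should inspect the junctions for gaps and frameshifts, check them against raw reads, and require the same breakpoint in independently sequenced relatives, preferably with complete genomes. Unsupported singletons should be labelled as possible artefacts.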